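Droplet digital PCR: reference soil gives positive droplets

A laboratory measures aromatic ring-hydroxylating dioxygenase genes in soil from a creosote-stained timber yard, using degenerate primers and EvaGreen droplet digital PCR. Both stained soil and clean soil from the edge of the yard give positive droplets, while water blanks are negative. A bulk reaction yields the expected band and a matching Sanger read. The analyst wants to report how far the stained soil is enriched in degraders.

Possible cause: The reference soil may hold real target, but both counts may also include unrelated genes. EvaGreen, like SYBR, detects any double-stranded product, and partitioning does not establish its identity. A gel and a Sanger read can miss many rare products of similar size. Water blanks contain no soil DNA to misprime on.

Diagnosis: Deep-sequence products from high, low and reference soils, using adapters on all primers at their assay proportions. Merge, filter and cluster the reads at about 97% identity. Identify clusters using a general nucleotide database and a tree of verified genes with a related outgroup. Calculate f = target reads / total filtered reads, counting unresolved reads first as non-target and then as target. Compare copies × f between stained and reference soils. Treat this solely as a sensitivity check, since read proportions need not equal droplet proportions.

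Remedy: If f is low or the difference is lost, redesign the primers from confirmed local sequences and rerun the samples. Mark any unsequenced result as an apparent concentration that may be inflated.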